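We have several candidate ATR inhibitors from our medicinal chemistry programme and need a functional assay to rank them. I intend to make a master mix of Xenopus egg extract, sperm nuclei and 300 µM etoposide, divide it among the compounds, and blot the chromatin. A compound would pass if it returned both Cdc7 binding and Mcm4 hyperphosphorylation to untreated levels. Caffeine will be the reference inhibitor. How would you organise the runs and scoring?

That pass rule could reject your best compounds. In your master mix, etoposide will catch topoisomerase II as it loads onto decondensing sperm. Nuclear growth suffers and less Cdc7 binds, probably because recruitment depends on assembly and import. The checkpoint does not cause this loss, so even an excellent ATR inhibitor should not be expected to reverse it.

Mcm4 may still recover, but its decline probably depends on two things at once: reduced Cdc7 and checkpoint recruitment of the phosphatase PP1. With its usual excess of Cdc7, chromatin keeps Mcm4 phosphorylated despite PP1.

1. Leave etoposide out of the master mix. Give the sperm about 30 minutes at 23 °C, confirm that nuclei have assembled, and then add drug or vehicle. Set this interval for each batch, since replication starts shortly afterwards.
2. Validate the timing yourself, because the evidence is qualitative and other groups have had mixed outcomes. Dose at 0, 15 and 30 minutes, with and without 5 mM caffeine, and harvest 40, 60 and 90 minutes after the sperm went in.
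3. Check nuclear size and chromatin-bound topoisomerase II, Cdc7, Mcm4 and PP1. The latest dose should leave normal nuclei, less trapped enzyme and more Cdc7. Use phospho-Chk1 to confirm that signalling still occurs.
4. Quantify Mcm4 using two equal boxes covering the upper and lower halves of the band. The percentage hyperphosphorylated is 100 × upper / (upper + lower).
5. Evaluate caffeine rescue of each signal on its own, and drop Cdc7 recovery from the pass rule if caffeine cannot produce it.
6. Expect late etoposide to leave little Mcm4 loss to rescue. For the ranking assay, use 100 µM aphidicolin plus enough PHA-767491 to reduce the shift only partly on its own, roughly 0.75 µM. This limits Cdc7 without disturbing assembly, and the combination should remove nearly all the shift.

Once caffeine reverses that loss in your hands, rank the compounds by the concentration needed to restore the shift to the level seen with PHA-767491 alone.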